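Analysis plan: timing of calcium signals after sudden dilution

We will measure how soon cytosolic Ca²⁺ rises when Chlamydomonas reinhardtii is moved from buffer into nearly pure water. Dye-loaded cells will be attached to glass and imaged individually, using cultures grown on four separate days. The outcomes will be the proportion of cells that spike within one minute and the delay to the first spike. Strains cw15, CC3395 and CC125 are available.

Strain. Both outcomes will be measured in walled CC125. Although cells lacking a wall might seem easier to stimulate, cw15 and CC3395 produce no detectable spikes under these conditions and would leave no delays to analyse. The high salt sensitivity of cw15 does not extend to dilution.

Recording. Buffer will be replaced at 3 ml/min by deionized water containing 50 µM CaCl₂. Each day will include a buffer-to-buffer control. Oregon Green BAPTA dextran and Texas Red dextran will be imaged in the cell body every 250 ms.

Event definition. The green/red ratio will be smoothed and corrected for baseline. A spike is a rise exceeding 3% for at least two consecutive frames, in a trace with a signal-to-noise ratio of 10 or more. This cutoff has not been tested against alternatives, but it detects these events, whose mean height is only about 6%.

Summaries. We will report the responding proportion by day and calculate delays for responders only. Because a third to a half of walled cells stay silent, we will record twice as many usable CC125 cells as the number of delays required.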